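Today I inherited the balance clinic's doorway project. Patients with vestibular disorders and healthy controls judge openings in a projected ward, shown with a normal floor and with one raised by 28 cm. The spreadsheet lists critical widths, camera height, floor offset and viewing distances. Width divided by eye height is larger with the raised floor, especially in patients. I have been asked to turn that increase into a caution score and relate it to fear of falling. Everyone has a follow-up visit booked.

Before calling this caution, I need to trust the denominator, which is just camera height minus offset. People needn't feel their eye level at the vanishing point, and it can ride up with the floor. Someone whose eye level rises more would score as more cautious without wanting any extra clearance. I can't separate those explanations using this spreadsheet, or borrow a correction from another scene.

At follow-up I'll rerun the judgments, then collect eye-level settings in the same posture with a 90 cm doorway. Each person will position a horizontal line eight times per floor, with balanced top and bottom starts, randomized scenes and a blank-screen control.

I'll compute H = hD/d, where h runs from that floor's doorway base to the mean setting, D is simulated doorway distance and d is screen distance. Then I'll build the score from both width/H and the geometric ratio, and report each association with fear, including confidence intervals.

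If only the geometric score tracks fear, shifting eye level becomes a plausible explanation. Subjective scaling isn't established, though, and even a surviving increase could reflect other size cues.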